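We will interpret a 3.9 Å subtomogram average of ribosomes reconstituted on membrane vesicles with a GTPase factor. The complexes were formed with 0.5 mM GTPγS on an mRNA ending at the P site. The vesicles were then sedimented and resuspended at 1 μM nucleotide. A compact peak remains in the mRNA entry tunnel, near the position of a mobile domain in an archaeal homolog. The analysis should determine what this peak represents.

We will fit GTPγS first, provided the peak is isolated and matches a nucleotide elsewhere in the map in size. Nucleotide supplied during assembly may persist in a vacant RNA site despite sedimentation and dilution, which reasoning from the final buffer and homolog would miss. We will look for a stacked base and phosphates near basic residues or magnesium. Larger or connected density will be tested first as protein or RNA. A fit validated across half-maps will be reported as a probable preparation artifact. Because precedent is scant, we will check by substituting the nucleotide.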